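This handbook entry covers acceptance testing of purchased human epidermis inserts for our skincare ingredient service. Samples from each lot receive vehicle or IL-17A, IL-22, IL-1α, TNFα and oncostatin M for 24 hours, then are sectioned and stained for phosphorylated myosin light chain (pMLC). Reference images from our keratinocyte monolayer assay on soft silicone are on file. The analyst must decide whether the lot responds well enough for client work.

1. Set criteria from pilot inserts. These cytokines can lower pMLC in stratified tissue while raising it in monolayers, even soft-supported ones, so the reference images could make you reject good lots.
2. Divide treated by vehicle epidermal intensity after subtracting background. Expect a ratio below one, but verify this for each supplier, because the evidence is narrow.
3. Confirm IL-8 or CCL20 induction, since dimming alone cannot establish whether stimulation worked.
4. Record junction breaks and nuclear YAP separately, because both appear whichever way pMLC moves.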